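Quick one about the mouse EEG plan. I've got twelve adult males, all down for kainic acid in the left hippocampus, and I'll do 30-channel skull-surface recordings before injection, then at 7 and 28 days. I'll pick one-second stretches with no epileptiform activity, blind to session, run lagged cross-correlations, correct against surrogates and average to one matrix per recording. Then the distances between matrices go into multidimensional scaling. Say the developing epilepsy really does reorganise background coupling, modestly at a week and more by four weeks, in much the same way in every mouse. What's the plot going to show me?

Multidimensional scaling displays whatever contributes most to the distances, so the question is whether your shared disease effect is large relative to everything else that distinguishes recordings.

The main competitor is mouse identity, together with electrode placement and contact. If those differences were much larger than the four-week change, points would group by animal and disease might only appear on a later axis. But a standard array on same-sex adult skulls gives similar geometry, and averaging many segments suppresses sampling noise. A change shared by twelve mice also accumulates along one direction, whereas individual quirks spread over many of the 435 electrode pairs. I'd expect this to blur the groups without erasing their order.

You might also worry that excluding epileptiform activity removes the signal. That would require the altered coupling to be confined to discharges, whereas you're supposing that the background itself changes. Clean seconds should retain it, provided you sample comparable behavioural states. Finally, with every mouse receiving kainate, time and injection are confounded with disease. Three or four weeks of adult ageing should matter little, and neither would hide the pattern, though vehicle controls would be needed to attribute it specifically to kainate.

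So expect 36 points forming a progression: a baseline cloud, a day 7 cloud displaced modestly and probably overlapping it, and a day 28 cloud further away and more clearly separated. Join each mouse's three points and the tracks should run in broadly the same direction. Day 7 will lie roughly between the others if the same connections keep changing, and off to one side if the early and late patterns differ. The orientation and sign of the axes are arbitrary, so you'll need difference matrices to see which connections strengthened or weakened.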